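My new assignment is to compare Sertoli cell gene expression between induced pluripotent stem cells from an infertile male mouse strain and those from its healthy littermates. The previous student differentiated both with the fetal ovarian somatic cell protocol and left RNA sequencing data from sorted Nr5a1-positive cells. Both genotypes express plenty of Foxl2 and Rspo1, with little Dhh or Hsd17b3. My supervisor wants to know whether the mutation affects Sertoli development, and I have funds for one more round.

These expression patterns come from a culture that produces ovarian-like cells even from XY lines. Comparing the existing samples would therefore tell me little about Sertoli development. The early CHIR99021 may have a lingering feminizing effect, though that is unproven, and I need it for Nr5a1 induction.

The change to make is WNT inhibition. On day 4, I'll give both genotypes 20 μM IWR1 with the usual 20 ng/mL BMP4 and 2 ng/mL FGF9. I'll use 10% KnockOut Serum Replacement, which reportedly works better than 15%. Blocking BMP is tempting given its ovarian role in embryos, but functional Sertoli-like cells form with BMP4 present, and blocking it is untested. More FGF9 won't replace IWR1, and I can't assume 2 μM would suffice.

Around day 8, I'll sort Nr5a1-high, Sox9-high, PDGFRα-negative cells. Evidence of function rests on one mouse line, so I'll pilot our healthy induced line before paying for sequencing. Its Nr5a1-positive cells should gain Amh, Dhh and Hsd17b3 and lose Foxl2 relative to cultures without IWR1.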